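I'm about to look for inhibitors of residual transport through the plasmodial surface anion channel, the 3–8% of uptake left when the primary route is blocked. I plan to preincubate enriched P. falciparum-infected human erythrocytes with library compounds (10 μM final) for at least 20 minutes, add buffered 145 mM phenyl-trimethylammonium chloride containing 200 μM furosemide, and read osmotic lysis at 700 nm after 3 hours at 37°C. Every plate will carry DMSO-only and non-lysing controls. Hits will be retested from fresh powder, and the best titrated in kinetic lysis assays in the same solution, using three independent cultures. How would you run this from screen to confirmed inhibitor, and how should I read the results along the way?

Suppose our confirmed inhibitor later proved misleading. What could every control have missed? Furosemide is present throughout, so a hit might work only in that pairing. But 200 µM already nearly saturates the primary block, so merely tightening furosemide binding should gain little. We would need a specific partnership that closes the residual route, which is possible but less likely than ordinary inhibition. Swapping in an unrelated primary blocker is a useful later check. Weak activity without any blocker is expected, because the open primary route dominates uptake.

Could a compound simply keep the wells turbid? Precipitation or osmotic protection is unlikely to dominate at 10 µM, and kinetic traces should expose an optical offset.

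We can run this as planned. We confirm that DMSO wells largely lyse by three hours, keep plates at 37°C, and scale each plate from DMSO (0% protection) to non-lysing controls (100%), aiming for Z′ above 0.5. Wells retaining turbidity are hits, although endpoint protection is not linear in transport. After fresh-powder retesting, we take the reciprocal of the time to a fixed lysis fraction as relative permeability and fit it against concentration. Reproducible, dose-dependent slowing across the three cultures confirms an inhibitor of residual transport and gives its half-maximal concentration.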